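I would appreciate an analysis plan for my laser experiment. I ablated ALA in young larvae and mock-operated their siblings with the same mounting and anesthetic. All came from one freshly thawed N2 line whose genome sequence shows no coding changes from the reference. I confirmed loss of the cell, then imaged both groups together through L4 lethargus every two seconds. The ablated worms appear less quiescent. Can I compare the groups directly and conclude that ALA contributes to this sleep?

A direct comparison is right here. Genetic background becomes a problem when a mutant strain stands in for loss of a neuron and carries additional variants. Stock-center ceh-17(np1), for example, contains fln-2(ot611), and its quiescence deficit stays hidden until it is outcrossed. Your groups are siblings from a single sequenced wild-type line, so you need no crosses or further genotyping.

1. Code the recordings so that the scorer does not know the treatment. Apply the same exclusion rules for injury or failed development to both groups.

2. Subtract each image from the next, and mark a frame quiescent when the change is less than 1% of body size. Check the cutoff with paralyzed worms and awake larvae in your chambers, as confinement can induce sleep.

3. Label quiescent stretches exceeding six seconds as sleep bouts and the remaining stretches as motion bouts.

4. Divide quiescent frames by total frames in each ten-minute window. For every worm, obtain the mean fraction during lethargus, lethargus length, bout durations and number of transitions.

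5. Estimate the difference between ablated and mock-operated animals, with a confidence interval. This is your main result. Use the worm as the replicate and include recording session as a block, since frames from one animal are not independent.

6. Compare activity outside lethargus to see whether surgery changed movement generally.

7. To describe homeostasis as well, model sleep bout length using preceding motion length, treatment and their interaction, with a random effect for each worm.

If quiescence is lower after ablation and movement is otherwise normal, conclude that ALA contributes to lethargus quiescence. You targeted the cell itself, so the attribution is more direct than it would be with ceh-17, which is also expressed in SIA neurons. State the size of the reduction, and confine the conclusion to the type of sleep you recorded.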